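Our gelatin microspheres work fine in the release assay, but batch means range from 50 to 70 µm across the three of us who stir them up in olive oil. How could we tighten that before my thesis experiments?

The likeliest cause is that each of you stirs a little differently, since droplet size depends on geometry as well as speed. Share one setup, ideally an overhead stirrer with a digital readout, and fix the beaker, oil volume, impeller height and rpm. If you stir magnetically, share the same plate and bar, because different models may agitate differently at the same setting. Add the gelatin at the same spot and rate, then emulsify for a timed 10 minutes.

Temperature comes next, because it changes viscosity and when the droplets set. Hold both phases in a water bath at one temperature, typically 40 to 45 °C, and cool in an identical ice bath with the stirrer running. Ingredients can also contribute, so reserve one lot each of gelatin and oil for the whole thesis.

To find the source quickly, first have everyone size the same sample, since swollen and dry spheres differ considerably. Use the same medium and soaking time, and count at least 300. If you agree, make a batch each on the shared setup from common stocks. Means within about 10% of each other would be a good result.

If the spread persists, try 0.5 to 1% Span 80 to limit coalescence, expecting smaller spheres and a need to recheck release. Otherwise, wet sieve to a 53 to 75 µm cut. For the thesis itself, pooling several sieved batches gives every experiment the same starting material.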